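"No particles, so no benefit" is a tempting verdict on a vaccine antigen carrying a self-assembling peptide. Yet a fusion that looks unassembled by light scattering can outperform the plain antigen, possibly through interactions with immune cells.

Similarly, small immune cells from tumours carry real proton currents so slight that electrical leak distorts them. Standards devised for large currents would probably exclude many. Both tests overlook positives that lack the textbook appearance.

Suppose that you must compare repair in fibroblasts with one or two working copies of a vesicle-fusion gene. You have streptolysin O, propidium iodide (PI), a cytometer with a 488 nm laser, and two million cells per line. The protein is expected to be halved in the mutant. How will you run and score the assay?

Scoring needs a cutoff, and the effect sought may be small.

| Customary requirement | What it can miss |
|---|---|
| Detectable particles | Effective fusion |
| Large, undistorted current | Real channel activity |
| PI above the valley between peaks | Partly resealed cell |

A valley gate could therefore make one gene copy seem sufficient. This isn't seen in every laboratory, so check overlays for intermediate cells or a dim peak moved rightward.

Draw your gate at the top edge of the no-toxin population, checking both baselines. Timing matters too, which the analogies cannot tell you: mildly wounded cells may catch up within five minutes. Compare 50–300 ng/ml after one to two minutes of repair, chill before adding PI, and confirm equal wounding without calcium.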